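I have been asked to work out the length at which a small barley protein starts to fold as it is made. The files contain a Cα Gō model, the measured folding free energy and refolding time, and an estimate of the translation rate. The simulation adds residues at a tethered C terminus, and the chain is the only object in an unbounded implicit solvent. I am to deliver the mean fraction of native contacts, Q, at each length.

Profiles like this come from adding a residue, running dynamics for a set interval, recording Q and repeating until the chain is complete. Each point reflects both what is stable at that length and what has had time to form.

I remember that rapid addition can push Q artificially high inside a ribosome tunnel. There, the chain must diffuse outward to make space, and residues apparently pack together when they arrive too quickly. My chain, however, is alone in open solvent. The tether holds one end, but there is no channel to clear. That mechanism should not operate, so I have no escape time to measure and can choose the interval from folding kinetics as usual.

1. I will tune the contact energy until the complete protein reproduces the experimental folding free energy. Making it more stable to save time could shift folding to shorter lengths.

2. I will refold the complete model from unfolded conformations, at the temperature and friction intended for production, to obtain its simulated refolding time.

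3. I will set the interval to the real time per residue multiplied by the ratio of simulated to experimental refolding time. This preserves the competition between synthesis and folding, even though such models can fold around 100,000 times faster than real proteins.

4. I will grow about 40 independent chains and calculate mean Q and its standard error at each length, treating each trajectory as one observation.

5. Where Q is low just before the rise, I will prepare partly folded chains with strengthened contacts and return them to the calibrated energy. If they promptly unravel, that length is unstable. If they persist, folding may simply be lagging behind growth.

Then I will report the length at which Q climbs, stating that it describes a tethered chain growing in free solution. The ordinary scaled interval is appropriate for this job.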